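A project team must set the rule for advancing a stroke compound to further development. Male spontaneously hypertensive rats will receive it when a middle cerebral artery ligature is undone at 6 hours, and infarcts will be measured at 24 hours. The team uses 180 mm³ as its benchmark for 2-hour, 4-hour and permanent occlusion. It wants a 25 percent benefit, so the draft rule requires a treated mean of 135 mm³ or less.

Infarct volume can level off across early release times and then climb past the permanent value, because reflow may become harmful hours after it stops being useful.

**Question 1. What untreated volume should the team anticipate?**

It should anticipate roughly 1.5 × 180, or 270 mm³. The factor of 1.5 is a planning estimate for this strain and method, with 6-hour release and a one-day endpoint.

**Question 2. Would a compound with the desired effect pass, and how should the rule read?**

It would fail. Taking a quarter off 270 leaves about 200 mm³, and reaching 135 would mean halving the infarct. The rule should require 1 − (treated mean / vehicle mean) to reach 0.25, with both groups reopened at 6 hours and a confidence interval reported.

**Question 3. What should be checked before committing?**

The factor comes from little data, and other laboratories give conflicting answers. The team should pilot late release with vehicle against permanent occlusion, confirming reflow by eye, and retain both controls afterward. Claims of durable protection need a later endpoint.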